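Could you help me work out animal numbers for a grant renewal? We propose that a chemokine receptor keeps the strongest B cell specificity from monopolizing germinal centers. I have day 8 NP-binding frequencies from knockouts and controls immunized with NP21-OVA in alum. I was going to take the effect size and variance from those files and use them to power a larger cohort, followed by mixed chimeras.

Run a new pilot before calculating. NP21-OVA pushes NP dominance so near its ceiling that your files could suggest no effect when one exists, and chimeras would inherit that problem. Find two lighter conjugates, around NP3-OVA and NP9-OVA, where both specificities coexist in controls but trade first place. Give each to both genotypes, stain germinal centers for NP and OVA, and compute every mouse's log ratio of usual leader to runner-up. Use that variance and your smallest meaningful difference to power both comparisons, since your hypothesis predicts a rise in each.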